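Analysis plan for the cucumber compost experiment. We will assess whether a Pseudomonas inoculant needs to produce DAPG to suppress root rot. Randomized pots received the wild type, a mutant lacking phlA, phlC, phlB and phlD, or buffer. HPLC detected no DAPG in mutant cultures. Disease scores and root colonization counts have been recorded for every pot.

Interpretation will rest on the direct comparison of mutant and wild type. A strain lacking only phlD could still turn phloroglucinol from compost into DAPG, making unchanged protection inconclusive. Our mutant also lacks the converting enzyme, PhlABC, so no further deletion or feeding test is needed. We will estimate the difference in disease with a confidence interval, treating pots as replicates and checking that colonization is comparable. Weaker protection will support a role for DAPG, pending complementation. If both strains protect and the interval excludes a meaningful loss, we will report the inoculant's DAPG production as dispensable here.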